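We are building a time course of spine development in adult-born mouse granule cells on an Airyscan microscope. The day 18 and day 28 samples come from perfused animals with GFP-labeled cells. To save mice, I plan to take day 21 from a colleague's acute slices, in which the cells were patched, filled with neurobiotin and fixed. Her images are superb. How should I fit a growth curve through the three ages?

Get all three ages from one preparation before fitting anything. Young granule cells filled in acute slices can show roughly 45% lower spine density than perfused cells, so your design could create a false plateau at day 21, followed by a false growth spurt. Retraction of new spines is a possible but unproven cause, and better optics cannot reveal a spine that has gone.

Add a perfused day 21 group, matching the marker, brightness and dendritic layer, and fit the curve to perfused animals only. Plot the fills separately.

For planning, expect filled density to be about 0.56 times the perfused density at day 21. The evidence for that factor is slim, with sampling uncertainty of roughly 0.4 to 0.75, so do not use it to manufacture the missing point or apply it across ages. Measure your own by dividing the filled mean by the new perfused mean.

If her slices contain unpatched GFP cells, count those too. A shortfall there implicates slicing or fixation, while an additional shortfall in fills implicates patching or filling.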